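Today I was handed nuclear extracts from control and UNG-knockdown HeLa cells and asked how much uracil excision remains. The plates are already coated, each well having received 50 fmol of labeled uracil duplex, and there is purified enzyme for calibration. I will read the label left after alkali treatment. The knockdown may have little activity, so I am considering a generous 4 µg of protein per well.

I should put 1 µg/ml herring sperm DNA into every reaction, standards included, from the first plate. My generous load also brings more DNA-binding proteins, which would probably bury the scarce substrate unless they had other DNA to occupy them. Without competitor, I would expect feeble cleavage that declines past roughly 0.5 µg, making even the control look depleted while the calibration looked perfect. That cutoff may differ on my plates. I will run twofold dilutions from 4 µg with competitor and compare the extracts where calculated activity scales with protein.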